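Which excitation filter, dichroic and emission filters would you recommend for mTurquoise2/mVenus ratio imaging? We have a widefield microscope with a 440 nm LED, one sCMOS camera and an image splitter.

I would use a 436/20 excitation filter and a 455 nm longpass dichroic in the microscope, then a 510 nm longpass dichroic in the splitter, with 480/30 for mTurquoise2 and 535/30 for mVenus. This is a standard CFP/YFP FRET arrangement and suits their emission peaks near 474 and 528 nm. Keep the excitation filter even with an LED, because its spectral tail would otherwise leak into the cyan channel.

An equally good combination is 438/24 excitation, a 458 nm dichroic, and 483/32 and 542/27 emitters. If donor signal is limiting, a 480/40 collects more light, provided it is specified to pair with your exciter. Leave the cube's emission position empty or fit a suitable longpass, since a leftover CFP bandpass would block the Venus signal. Order an imaging-flat dichroic in the size your splitter takes, because a curved one distorts the reflected image.

Start with low LED power, 50 to 200 ms exposures and 2 × 2 binning, keeping both halves well below saturation. Align the channels using multicolor beads, and refine the registration in software, since even a one-pixel offset creates false ratio gradients at cell edges. Subtract background from each channel separately, correct for uneven illumination and mask dim pixels before dividing Venus by Turquoise. Medium without phenol red and with little riboflavin helps, as riboflavin fluoresces under 440 nm light.

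Expect substantial mTurquoise2 emission in the Venus channel. For a single-chain sensor, this compresses the response, but the simple ratio is usually all you need. If the fluorophores are on separate proteins, you will need donor-only and acceptor-only controls, plus direct Venus excitation near 500 nm with its own dichroic, to correct for bleed-through and expression differences.

Before a real experiment, record unstimulated cells with your intended settings. Venus usually bleaches faster, so if the ratio drifts downward, reduce the light or the frame rate.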